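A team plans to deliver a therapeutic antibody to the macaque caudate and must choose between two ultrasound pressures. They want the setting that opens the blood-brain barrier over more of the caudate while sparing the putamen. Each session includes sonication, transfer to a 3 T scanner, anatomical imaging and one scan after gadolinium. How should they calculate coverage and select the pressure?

Start with the quantity required:

Coverage = opened volume within the caudate / total caudate volume.

The decision thus depends on which voxels count as opened. Their brightness has roughly three sources: the tissue itself, gadolinium inside vessels, and gadolinium that has escaped.

On MPRAGE, the first source varies strongly, so patchy leakage can be overlooked and an adequate pressure rejected. FLASH evens out the tissue but retains the second source, so vessels can masquerade as coverage or spillover. We also need to suppress blood. Moving blood loses signal during a long spin echo train, whereas stationary enhancing tissue remains bright. This leads to T1-weighted 3D variable-flip-angle turbo spin echo, or T1-SPACE.

1. Collect MPRAGE before contrast and segment both nuclei.
2. Prepare T1-SPACE with TR 700 ms, TE about 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view. Keep the vendor's T1 preset for echo train, bandwidth and flip angles.
3. Give 0.1 mmol/kg gadolinium (0.2 mL/kg of a 0.5 M agent). About 2.5 hours after sonication is workable. Select the scan delay through repeated pilot scans, then hold both intervals constant.
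4. Register the scan to the anatomy and outline enhancement along the entire beam path, since the skull can fragment the opening.
5. Confirm dark large vessels and no matching contralateral foci. Use three planes to exclude slow veins and choroid plexus.
6. Calculate caudate coverage and putamen spillover, counting 0.125 mm³ per voxel. Favor the pressure with greater coverage and acceptable spillover, subject to safety checks.

These outlines measure neither permeability nor antibody concentration. Support for the sequence is mainly visual, and laboratories disagree. Before committing, add post-contrast gradient echo to early sessions, alternate the order, and compare (target mean − mirrored mean) / noise standard deviation.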